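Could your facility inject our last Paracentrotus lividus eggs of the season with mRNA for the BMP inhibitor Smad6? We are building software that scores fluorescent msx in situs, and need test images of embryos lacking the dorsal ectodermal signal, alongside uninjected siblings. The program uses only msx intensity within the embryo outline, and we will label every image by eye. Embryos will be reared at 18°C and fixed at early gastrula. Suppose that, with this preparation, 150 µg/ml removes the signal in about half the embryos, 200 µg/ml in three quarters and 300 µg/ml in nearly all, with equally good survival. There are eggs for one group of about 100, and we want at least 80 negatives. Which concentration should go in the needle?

With about 100 eggs, the stated rates give roughly 50 negatives at 150 µg/ml, 75 at 200 µg/ml and close to 100 at 300 µg/ml, before losses. Only the highest concentration can be expected to deliver 80, and it carries no survival penalty.

The injected embryos will be unlike their siblings in more than msx, though. Strong BMP inhibition should disturb dorsoventral patterning, and a high dose of Smad6 might also affect related signalling or developmental pace. Those effects would matter for a claim about how msx is regulated. Here the embryos only have to supply images without the dorsal signal, and the reason for its absence does not enter the score.

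Altered shape could give an image classifier an unintended shortcut, but this program reads only msx intensity inside the outline. At early gastrula, both groups should still be roughly spherical and similar in size, so the outline itself should have little influence. A few injected embryos may retain expression, but labelling by eye keeps them from being counted as negatives. A lower dose might supply more borderline images, yet the request is for embryos lacking signal.

What could reach the measurement is fluorescence unrelated to expression. An injection tracer might bleed into the msx channel, or separate staining and imaging sessions might shift the background between groups. Neither depends on choosing the higher mRNA dose, and both are easy to avoid. The remaining risk is ordinary attrition, since losing much more than 15% during injection, rearing and staining would threaten the target. That also favours the dose with the highest proportion of negatives.

The needle should contain 300 µg/ml for the whole group. I would keep any injection tracer spectrally clear of the msx channel, and process the uninjected siblings in parallel with identical staining and imaging settings. I am very sure this is the right concentration, and reasonably confident of getting 80 usable negatives if handling losses stay modest.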